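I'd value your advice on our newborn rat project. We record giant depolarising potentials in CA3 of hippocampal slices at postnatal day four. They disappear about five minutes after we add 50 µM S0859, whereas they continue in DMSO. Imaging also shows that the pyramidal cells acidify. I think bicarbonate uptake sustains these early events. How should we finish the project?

First find out whether GABA-A receptors still respond. Depolarising GABA helps drive these events, and S0859 can abolish GABA-A currents in culture. Its potency in slices is uncertain, and acidification could accompany receptor block.

Patch cells with defined chloride and strongly buffered pH, add tetrodotoxin, and apply 30 µM isoguvacine focally at several voltages. Fit I = g(V − E_GABA), then compare 1 − g_drug/g_baseline with DMSO rundown. If conductance drops, see whether equivalent gabazine block also stops the events. Your conclusion needs an independent manipulation, such as knockdown, that suppresses them with conductance intact.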